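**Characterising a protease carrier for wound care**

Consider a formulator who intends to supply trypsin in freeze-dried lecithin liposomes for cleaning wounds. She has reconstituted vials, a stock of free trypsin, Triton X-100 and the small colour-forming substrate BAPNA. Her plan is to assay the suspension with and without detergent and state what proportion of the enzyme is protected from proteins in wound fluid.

Colour comes from every active enzyme molecule that the substrate can reach, which may include some that proteins cannot. This happens in certain freeze-dried echogenic liposomes, where treating all intact activity as external understates protection. Laboratories disagree on how much activity lysis uncovers, and a trypsin formulation needs its own test.

Use soybean trypsin inhibitor, a protein, in excess. Prepare four equal-volume portions with buffer (A), inhibitor (B), Triton (C), and Triton followed by inhibitor (D). Treat free trypsin identically, and record initial rates. Divide the liposomes' C by the free enzyme's C/A to remove the detergent's own effect.

The inhibitor should nearly silence both free trypsin and tube D. If it does not, repair the inhibition or lysis before going further. Once those controls pass, activity in B above that background represents shielded enzyme.

Where corrected C is clearly greater than A, the first estimate to try is 100 × [1 − (A − B)/corrected C], although it has not been validated. In other cases, give 100 × B/A as the shielded percentage, with 100 × D/C beside it as background.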